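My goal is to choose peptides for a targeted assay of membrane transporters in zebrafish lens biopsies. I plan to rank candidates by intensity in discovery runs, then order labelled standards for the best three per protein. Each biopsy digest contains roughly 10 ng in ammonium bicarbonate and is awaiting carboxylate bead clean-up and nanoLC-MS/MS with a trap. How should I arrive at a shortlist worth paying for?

Intensities from nanogram digests reflect how well each peptide survives handling, and hydrophobic peptides are especially vulnerable. Ranking after a plain bead clean-up could therefore eliminate useful transporter candidates.

Protect them beforehand with 0.01–0.1% polyethylene glycol, which can more than compensate for the clean-up. Combine equal amounts of PEG 200, 400, 600, 3000, 4000 and 8000 at 2% overall in water. Spiking 0.75 µL into 14.25 µL digest gives the upper dose, and a tenfold weaker stock gives the lower. Avoid borrowing an SDS recipe from larger samples. What works at 250 ng, up to 5%, fails at yours, where 1% would erase roughly three quarters of the identified peptides.

The benefit has little support beyond plant material, so split a clean spare digest into triplicates for both doses, no additive and no processing. Graph log2(processed/unprocessed intensity) by retention time, and settle on the least PEG that gives the full improvement, particularly late in the gradient.

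Prepare all biopsies that way. Then shortlist unique, consistently detected peptides with strong, narrow peaks, and retain the same preparation and trap for the final assay.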